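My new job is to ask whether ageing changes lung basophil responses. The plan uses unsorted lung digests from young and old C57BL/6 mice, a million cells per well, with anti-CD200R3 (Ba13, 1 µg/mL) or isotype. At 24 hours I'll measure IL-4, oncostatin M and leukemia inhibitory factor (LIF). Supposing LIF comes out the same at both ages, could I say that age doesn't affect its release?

I'd be inferring equal histories from equal endpoints. Early differences can close while an experiment runs on, through decay or compensation. I remember this from gene induction: blocking protein synthesis initially suppresses certain transcripts, which later recover, probably through stress signals and missing repressors. A late sample makes the block look irrelevant.

My age gap could disappear from view too. Induced LIF in lung digests can be evident at 3 hours and undetectable above controls by 24. I might compare two backgrounds and call the responses equal.

There's also something that timing wouldn't have told me. Ba13 at this dose can leave all three cytokines at baseline, early or late, despite the cells expressing Cd200r3. Nobody knows why. So equal LIF would settle nothing.

I'll switch to anti-FcεRIα, MAR-1, at 1 µg/mL, which can induce all three without priming, and harvest at 3 hours, when background is lower. Not every lab sees this pattern, so I'll first try both antibodies at both times. Then I'll count basophils, give each age its own isotype wells, and compare LIF only if it rises above isotype in at least one group.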